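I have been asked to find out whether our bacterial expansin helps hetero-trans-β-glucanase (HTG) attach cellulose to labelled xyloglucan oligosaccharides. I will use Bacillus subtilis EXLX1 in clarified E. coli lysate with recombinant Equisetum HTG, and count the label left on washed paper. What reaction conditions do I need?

Normally I would work at the enzyme's optimum, pH 5.5, but expansin adds little or nothing there, so a good preparation could look dead. The reason is unknown. Stimulation is moderate at pH 6–6.8 and greatest at 4.5, which makes 4.5 my choice. Every tube gets bovine serum albumin to cover general protein effects. My control will be matched empty-vector lysate, because buffer would let lysate effects pass as expansin's. I will divide blank-corrected expansin counts by blank-corrected control counts and accept a ratio reproducibly above 1 as stimulation.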